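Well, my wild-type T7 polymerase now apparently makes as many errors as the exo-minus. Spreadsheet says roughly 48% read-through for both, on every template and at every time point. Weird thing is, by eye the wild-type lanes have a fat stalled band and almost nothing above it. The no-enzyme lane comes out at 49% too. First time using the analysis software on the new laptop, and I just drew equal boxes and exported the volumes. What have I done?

You've almost certainly exported volumes without background subtraction. The no-enzyme lane gives it away: it has no read-through, so that 49% comes from the measurement. When background dominates, two equal boxes contain nearly equal totals, and upper divided by upper plus lower comes out near 50% whatever the enzyme did.

To check, put an identical box on an empty part of the gel. If its volume is close to that of your band boxes, that's the answer. Turn on background correction and export the corrected column, or subtract a same-sized blank from each box in the spreadsheet. Take the blank from a clear stretch of the same lane, since automatic local correction can oversubtract when the box edge touches neighbouring bands.

If the stalled band gives a lower volume than the blank, the intensity scale is inverted and the software is counting white as signal. Change the setting for dark versus light bands, as flipping the display alone may not alter the numbers. If the band is already many times the blank, check that the spreadsheet points to volume rather than area or background, and that the boxes sit on the right bands and channel. Use the original scanner file, because a JPEG or display export can distort intensities.

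Then recalculate read-through as the corrected signal above the stall divided by the corrected signal at and above it. The wild type should drop to a low value, while the exo-minus should be higher and generally climb with time. In the no-enzyme lane, both boxes should be near zero unless the lower one includes the primer, so judge that control by its volumes, since a ratio of two tiny numbers is just noise.

If the software still won't cooperate, plot lane profiles in Fiji and measure the peaks above baseline. Check that the fat band isn't saturated, which would inflate read-through and call for a shorter exposure. You shouldn't need to repeat the reactions.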